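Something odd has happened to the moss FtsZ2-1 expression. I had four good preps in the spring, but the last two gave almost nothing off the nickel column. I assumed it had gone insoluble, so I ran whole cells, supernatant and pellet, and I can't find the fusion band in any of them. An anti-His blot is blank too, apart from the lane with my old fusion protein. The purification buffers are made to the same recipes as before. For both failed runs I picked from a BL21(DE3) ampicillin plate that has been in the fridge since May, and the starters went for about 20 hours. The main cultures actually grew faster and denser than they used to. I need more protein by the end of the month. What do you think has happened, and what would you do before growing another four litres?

Your cultures have most likely been taken over by cells that lost the plasmid or stopped expressing from it. Old BL21(DE3) plates are unreliable, and beta-lactamase destroys the ampicillin early in a 20-hour starter, letting non-producers win. The faster growth fits, and blank whole cells with a working blot control put the problem before purification.

Discard the plate and spend three or four days on this:

- Transform fresh BL21(DE3) with the plasmid stock used in spring, rather than DNA recovered from the failed cultures. Send some for sequencing in parallel.
- Use 100 µg/mL carbenicillin, which is more stable, or freshly made ampicillin. Add 0.5 to 1% glucose to plates and starters to limit leaky expression, since FtsZ can disrupt E. coli division.
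- Grow starters from three colonies for only four to six hours. Pellet and resuspend them in fresh medium to remove beta-lactamase, then dilute 1:100.
- Induce 10 to 50 mL cultures under your spring conditions with fresh IPTG, which also covers a bad stock. Blot uninduced and induced cells beside your old fusion protein.

To confirm the cause, grow a starter the old way and plate equal dilutions with and without ampicillin. Far fewer colonies on ampicillin means plasmid loss. Similar counts suggest a non-expressing mutant, which retransformation should also cure.

If fresh transformants are blank too, check the sequence and induce a known good construct in the same cells to separate a plasmid fault from a host or induction fault. If expression returns but is erratic, try BL21(DE3) pLysS for tighter control or C41(DE3) for better tolerance. Moving to a kanamycin vector can wait until after your deadline.

Once you see the band, grow the four litres from that week's transformants and check a sample before lysis. You should have protein in about ten days. Freeze glycerol stocks from an uninduced, early log culture as a backup.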